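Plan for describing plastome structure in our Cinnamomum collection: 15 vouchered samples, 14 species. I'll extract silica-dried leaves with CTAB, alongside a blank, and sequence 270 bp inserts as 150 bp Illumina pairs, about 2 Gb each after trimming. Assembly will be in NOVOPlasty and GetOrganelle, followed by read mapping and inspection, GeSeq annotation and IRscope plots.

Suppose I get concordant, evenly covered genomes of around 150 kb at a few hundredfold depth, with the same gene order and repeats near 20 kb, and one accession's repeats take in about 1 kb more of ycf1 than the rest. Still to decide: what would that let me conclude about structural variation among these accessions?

These assemblers were built for ordinary photosynthetic plant plastomes. They rely on plastid DNA being much more abundant than similar nuclear or mitochondrial sequence, and on a simple layout with one large inverted repeat pair. Cinnamomum leaves fit that well. Their mucilage and phenolics can hamper extraction, but a few hundredfold even depth would show you had got past that, and repeats near 20 kb are normal for the genus.

The main thing I'd question is whether the extra kilobase is an assembly artefact, since both programs use the same short reads. Base errors won't create it at that depth, so it would take a misjoin. However, locating a boundary only requires reads that cross it, which your library supplies in abundance. A single-copy kilobase wrongly duplicated would show roughly half depth with reads shared between the copies, plus clipped reads at the false junction. Plastid-like sequence from mitochondria or the nucleus would normally be too scarce to give full support. Even coverage and clean junction reads therefore make an artefact unlikely. Just confirm that the shift is in the repeat sequence itself, rather than in GeSeq's ycf1 annotation.

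Your 270 bp inserts can't span a whole repeat, so they can't establish the relative orientation of the single-copy regions. Both orientations normally coexist within a plant, so this costs you little. Standardise orientation and starting position before plotting.

You could conclude that plastome structure is conserved across these accessions, with the same four-part organisation and gene order, and that one has a real, modest expansion of about 1 kb into ycf1 at the boundary with the small single-copy region. Its genome should be about 1 kb longer, other indels aside. Report this as a feature of that accession, since mostly single samples can't show whether it is fixed in the species.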